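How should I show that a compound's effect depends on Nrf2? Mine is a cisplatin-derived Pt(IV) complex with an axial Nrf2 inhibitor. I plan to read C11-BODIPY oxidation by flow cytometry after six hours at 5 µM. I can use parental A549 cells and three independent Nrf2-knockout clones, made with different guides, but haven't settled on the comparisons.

People will warn you about clonal artefacts, but three clones from different guides cover that reasonably well. I'd look instead at the fact that your cells have to finish making the drug, and you are deleting a gene that may help them do it. A mutant that unpacks less of a precursor can appear indifferent to its contents without ever having met a full dose.

Your complex releases its two payloads on reduction. Nrf2 supports the cystine transporter SLC7A11, and restricting cystine can slow that reduction. All three clones could therefore stay flat for want of active drug, leading you to overrate Nrf2 and dismiss platinum. Findings vary between labs, so test this in your own cells.

A flat knockout won't establish the mechanism, even with a raised baseline and a good RSL3 response. Give every line vehicle, prodrug, free cisplatin, free ligand, and cisplatin plus ligand at matched doses. Cisplatin needs no reduction, so if it works where the prodrug fails, suspect uptake or activation.

Don't let glutathione levels decide, since some Pt(IV) reduction in cells depends on protein cysteines. Instead, measure total cellular platinum in each line, and quantify intact prodrug and released ligand by LC-MS at several times. Less release with similar uptake means impaired activation. If both match and the assay has headroom, a lost response supports your claim.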